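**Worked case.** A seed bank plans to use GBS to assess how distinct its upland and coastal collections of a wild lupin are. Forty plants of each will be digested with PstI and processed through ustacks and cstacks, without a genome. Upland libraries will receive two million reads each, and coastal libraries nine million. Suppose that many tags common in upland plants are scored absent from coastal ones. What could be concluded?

The inference rests on absences from a compiled catalogue. If compilation loses records more readily from some inputs than others, it can create a difference between groups by itself. Here the groups differ in depth, and cstacks can silently discard most shared tags, deeply sequenced ones especially. The mechanism is unconfirmed. Coastal plants could thus seem to have lost restriction sites that they still carry, so divergence cannot yet be inferred.

Subsample the coastal reads to two million and repeat the analysis. Tags that return with fewer reads would point to a processing loss. Then rebuild from the full data by pooling every plant's consensus sequences, labelled by sample, and running ustacks on them with `-m 1`. Apply a presence threshold, here half of either collection so that group-specific tags survive. Collapse retained tags that blastn finds at least 98% identical, since separate allelic references conceal SNPs. Align both collections to this reference, and judge their divergence from the resulting genotypes.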